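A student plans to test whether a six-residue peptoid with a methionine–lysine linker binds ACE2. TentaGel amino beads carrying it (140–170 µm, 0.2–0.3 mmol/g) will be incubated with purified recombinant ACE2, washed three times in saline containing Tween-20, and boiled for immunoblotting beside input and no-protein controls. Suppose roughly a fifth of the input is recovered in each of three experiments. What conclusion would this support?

ACE2 added to these beads can stay in solution, adsorb to the tube, be carried along in trapped liquid, or bind the bead. A protein of roughly 100 kDa penetrates TentaGel poorly, so binding occurs mainly near the surface and most of the peptoid goes unused. Three washes, each leaving perhaps a tenth of the liquid, would reduce simple carryover to roughly 0.1%, far below a fifth. Weakly held protein also leaves at this stage. Boiling in sample buffer releases the rest while the peptoid stays attached, and incomplete elution would only understate binding.

The main alternative is that ACE2 sticks to the resin itself, which a no-protein control cannot reveal. However, TentaGel is largely polyethylene glycol grafted onto polystyrene, a composition that resists protein adsorption, and Tween-20 further suppresses sticking to both beads and tube. Beads this large also offer little outer area, roughly half a square centimetre per milligram. A faint background band is plausible, but bare resin retaining a fifth of an ordinary input through three detergent washes is unlikely.

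A more relevant limit is what the attached compound contributes. Its local concentration is roughly tens of millimolar, so rebinding and multiple contacts can retain protein despite weak individual interactions. ACE2 is also acidic, and the linker lysine, if its amine is free, could assist binding. Saline weakens that attraction, making one lysine an unlikely sole explanation, although a strongly cationic or hydrophobic peptoid could bind with little selectivity.

The result would therefore support reproducible binding of ACE2 to the bead-displayed peptoid–linker compound, with resin adsorption an unlikely explanation. It would not establish solution affinity, sequence specificity or selectivity for ACE2. Linker-only beads would confirm the attribution, while a scrambled peptoid and competition with soluble compound would test the stronger claims.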